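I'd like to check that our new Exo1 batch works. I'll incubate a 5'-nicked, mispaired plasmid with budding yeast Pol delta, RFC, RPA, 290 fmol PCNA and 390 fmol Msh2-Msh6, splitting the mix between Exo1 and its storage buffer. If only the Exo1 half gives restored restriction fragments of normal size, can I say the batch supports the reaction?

Two of your proteins use the same clamp, and sharing can depress a signal, as when surplus detector antibody fades a test strip, probably by taking the capture antibody's sites. Indeed, Msh2-Msh6 at this ratio nearly eliminates Pol delta's flap-bearing displacement product, through its PCNA interaction, until nuclease is added. That misleads anyone whose baseline lacks Msh2-Msh6.

Your halves, though, contain identical amounts of it. Suppression will very likely help keep the buffer lane empty, but it can't create a difference between tubes that differ only in the Exo1 preparation. So yes, mature product in that half alone would show that the batch supports the reaction. Go ahead with the split as described.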